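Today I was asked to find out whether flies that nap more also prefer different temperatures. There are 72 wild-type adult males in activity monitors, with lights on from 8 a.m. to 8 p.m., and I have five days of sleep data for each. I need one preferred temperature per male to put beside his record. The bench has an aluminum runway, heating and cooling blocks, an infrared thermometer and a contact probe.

Trial length decides everything else. The familiar 20–30 minutes belongs to group assays. A fly on its own settles in roughly three, and its position then gives about the same answer as it would much later. At 20 minutes plus two for handling, my males would need over 26 hours. Running all day would add a false source of variation, since preference moves upward between morning and evening.

These are my steps.

1. I will coat the walls and ceiling of the runway, about 30 by 2.5 cm, with Fluon, set an 18–30°C gradient, and allow ten minutes to equilibrate. The room should stay near 25°C, with 50–65% humidity and steady light.

2. I will check the infrared thermometer against the contact probe, because bare metal and plastic lids distort its readings.

3. Since the evidence for short trials is slim, I will compare 3, 10 and 20 minutes using about a dozen spare flies per duration. Only drift that matters relative to my expected effect, perhaps a degree or two, would justify waiting longer.

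4. I will confirm that spare flies choose warmer places late in the day, cooler places when kept in darkness, and similar places on consecutive days.

5. For the real measurements, I will introduce one male, leave him undisturbed for three minutes, and take a single reading where he sits. That is his preference, and I will log it with his monitor channel and the time.

6. I will retrieve him and recheck the gradient before loading the next.

7. I will test only from 2 to 4 p.m., interleaving long and short nappers. Capacity is 120 ÷ (3 + 2) = 24 males, so I need three afternoons.

Then I can plot preference against daytime sleep. Tracking would be worth adding only if we became interested in the movement itself.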